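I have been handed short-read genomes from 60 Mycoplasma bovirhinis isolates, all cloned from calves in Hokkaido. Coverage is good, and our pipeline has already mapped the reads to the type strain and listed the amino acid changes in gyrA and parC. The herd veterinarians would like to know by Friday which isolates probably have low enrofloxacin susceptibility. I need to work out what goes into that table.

Normally I would read the variant list, but mapping only reports on genes in the reference. Most surveyed Japanese isolates carry a divergent homolog, parC′, usually beside parC, and often it alone has the Ser80 substitution. Its reads may go unmapped while parC looks perfectly wild type, costing me perhaps half the mutants. I will assemble each genome, search with ParC using tblastn and genetic code 4, and score gyrA, parC and parC′ separately. I will flag GyrA Ser83 plus Ser80 changes in either homolog (E. coli numbering). The link is only an association, so I will check some MICs.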